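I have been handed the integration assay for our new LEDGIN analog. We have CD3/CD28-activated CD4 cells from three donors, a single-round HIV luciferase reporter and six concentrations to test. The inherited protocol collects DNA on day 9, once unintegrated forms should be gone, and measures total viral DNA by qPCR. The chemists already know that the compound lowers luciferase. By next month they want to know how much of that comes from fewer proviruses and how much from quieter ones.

If the compound makes proviruses quieter, I cannot trust day 9. These cells keep dividing, and those expressing the reporter seem to get outgrown. My vehicle wells would lose copies while treated wells kept their silent ones, which could hide the inhibition or even invert it.

So I will harvest on day 3 and exclude unintegrated DNA by using nested Alu-LTR qPCR, normalized to a single-copy gene. Treated copies over vehicle copies gives my integration curve. Protein-normalized luciferase from that harvest, relative to vehicle and divided by the same ratio, gives expression per provirus. I will run raltegravir at matched IC50 multiples as a reference for reduced integration alone, remembering that high doses can leave quiet proviruses too.

I also need Alu-LTR on the same cultures at day 7. If the day 7 to day 3 ratio increases with dose, late DNA is telling me which proviruses persisted. The outgrowth explanation is inferred from few donors, so I will check that ratio in each of mine.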